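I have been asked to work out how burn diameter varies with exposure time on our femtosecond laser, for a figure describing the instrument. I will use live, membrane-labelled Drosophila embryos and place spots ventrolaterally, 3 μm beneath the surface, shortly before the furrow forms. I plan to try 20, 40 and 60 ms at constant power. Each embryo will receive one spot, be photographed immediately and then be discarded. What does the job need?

The 3 μm depth would matter if I needed these spots to hold tissue through gastrulation. People who make such anchors in flies find in practice that burns a few micrometres down resist and later detach, whereas burns against the vitelline membrane can hold. But my measurement ends with the immediate photograph. No spot has to restrain anything, and neither a weak bond nor later pulling on damaged cells could alter a picture already taken. I can treat this as a straightforward size calibration.

1. I will dechorionate the embryos, select those at the end of cellularization, and mount them with a flank towards the objective.
2. I will fill the back aperture, measure average power there, and keep it at our normal value.
3. I will assign the three exposure times in random order, with several embryos for each.
4. For every embryo, I will find the tissue surface, move 3 μm inward and fire once.
5. I will take the photograph straight away in that plane, using the same pixel size, imaging power and unsaturated detector settings throughout.
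6. I will draw two perpendicular intensity profiles through the bright spot, subtract local background, and measure each profile's full width at half maximum. Their mean will be that embryo's burn diameter.
7. I will plot every embryo's diameter against exposure time, along with the mean and standard deviation for each group. The legend will give the wavelength, objective, power and focal depth.

I will book the microscope and run the 20, 40 and 60 ms series at 3 μm, with one image per embryo as planned.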